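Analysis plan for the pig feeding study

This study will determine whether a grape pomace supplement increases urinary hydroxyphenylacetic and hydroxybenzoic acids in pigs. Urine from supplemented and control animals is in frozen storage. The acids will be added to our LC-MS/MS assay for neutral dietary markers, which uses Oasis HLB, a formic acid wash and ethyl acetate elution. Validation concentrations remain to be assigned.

We will compare HLB with Bond Elut Plexa before assigning concentrations. Under our conditions, HLB can lose around nine-tenths of some phenolic acids while other compounds recover fully, and Plexa can instead lose polar neutrals. Evidence is scant and may not extend to these analytes.

Each sorbent will receive pooled urine blanks and triplicates spiked with the full panel before or after extraction, using labeled analogs for endogenous compounds. Recovery will equal 100 × before area / after area. Large losses will prompt a sorbent or eluent change, since higher spikes cannot improve study samples.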